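A chemist would naturally assume that a very bulky base stays out of a coupling reaction. Yet when iodine is used to join a thiourea to a secondary amine, the base tetramethylpiperidine captures the reactive intermediate itself, and less of the intended product forms.

A test-strip developer might equally expect more labelled antibody to darken the line. When the same antibody also captures the target, the line can fade instead, probably because the sites needed for capture are already filled. In both cases, something added for one purpose takes what another participant needs.

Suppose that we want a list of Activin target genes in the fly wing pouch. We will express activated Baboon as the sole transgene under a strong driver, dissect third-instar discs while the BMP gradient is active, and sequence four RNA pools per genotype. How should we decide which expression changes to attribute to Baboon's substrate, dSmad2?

Here too, the added ingredient has a second claim on something scarce. Baboon corresponds to the base or labelled antibody, and the type II receptor Punt to the intermediate or target sites. The loser is probably Thickveins, which needs Punt for BMP signalling. Although activated Baboon raises phospho-Mad in culture, it lowers it in the pouch, so genes responding to lost BMP signal could be mislabelled as Activin targets.

The chemist can change bases, but we need Baboon, and must separate its direct output from its suppression of the parallel pathway. Stain sibling discs for phospho-Mad, sequence a Thickveins knockdown, and flag shared changes as possibly indirect. Test titration with Baboon plus Punt, and Punt alone. Changes caused by lost phospho-Mad should reverse with the pair, and may overshoot. Because Punt might also boost Baboon, treat reversal as support for sequestration rather than proof.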